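A reporter gene can stay methylated and silent in cancer cells that have only a little truncated DNMT1, the enzyme that maintains DNA methylation. Yet drugs acting on histones switch it on without removing that methylation, probably because the altered enzyme also recruits other repressors poorly. Screeners can mistake such hits for demethylating agents.

Virologists meet a related difficulty with HIV integrase mutants chosen because they cannot bind viral RNA. The same residues are needed to bind the host protein INI1, so both contacts go at once, and faulty virus maturation cannot be pinned on RNA alone.

In each case an altered protein has a second job, and its loss is entered under the first. We ask users of our cAMP service to keep this in mind with requests like the following.

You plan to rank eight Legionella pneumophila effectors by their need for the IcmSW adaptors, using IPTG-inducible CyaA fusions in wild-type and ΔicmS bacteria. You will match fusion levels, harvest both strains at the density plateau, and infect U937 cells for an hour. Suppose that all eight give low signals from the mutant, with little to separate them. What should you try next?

Your deletion also removes a protein with two jobs. Besides helping particular effectors, IcmS keeps the secretion coupling protein DotL stable. Without it, the ClpAP protease degrades DotL as cultures enter stationary phase. This is your counterpart of the lost INI1 contact, and it lowers export even of effectors that need no adaptor. You could wrongly call the whole panel dependent.

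The integrase functions are hard to separate, but yours can be separated by timing. Matching growth phase is not enough, so move both harvests forward, to when Dot/Icm already works and the mutant still has its DotL. Find that window with hourly DotL blots on your own growth curve. Start IPTG in early exponential phase, give it about 2.5 hours, and collect in late exponential phase without waiting for motility. Send us RalF and SdeA controls from both strains, with a secretion-deficient background sample. RalF export should be about equal and SdeA export far lower in the mutant. If RalF is still down despite equal expression, induce and collect earlier.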